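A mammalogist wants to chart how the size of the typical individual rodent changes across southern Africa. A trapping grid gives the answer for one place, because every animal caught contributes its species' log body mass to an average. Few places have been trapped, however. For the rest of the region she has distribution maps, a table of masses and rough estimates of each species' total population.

Suppose a site holds S species with log masses t and effort-corrected counts n. Trapping measures T = Σnt/Σn. Distribution maps supply only the species list, which gives M = Σt/S.

Taking covariance across species with divisor S, we have Σnt = S[mean(n)M + cov(n,t)]. Dividing by Σn gives

T − M = cov(n,t)/mean(n).

Thus uneven abundance biases M only when abundance covaries with size.

Now try weights w = population/range area, giving W = Σwt/Σw. The same algebra yields

W − T = cov(w,t)/mean(w) − cov(n,t)/mean(n).

If local abundance is nearly unrelated to size, the second term is small, and the first is mostly added error. That error can be large, because rangewide densities differ enormously and may hand most of the weight to a locally scarce species.

She should therefore begin by mapping M. The derivation assumes correct species lists, and the weak covariance is known mainly from winter birds. She should correlate log count with log mass within her trapped sites, and switch to W only if it predicts T better at held-out sites.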